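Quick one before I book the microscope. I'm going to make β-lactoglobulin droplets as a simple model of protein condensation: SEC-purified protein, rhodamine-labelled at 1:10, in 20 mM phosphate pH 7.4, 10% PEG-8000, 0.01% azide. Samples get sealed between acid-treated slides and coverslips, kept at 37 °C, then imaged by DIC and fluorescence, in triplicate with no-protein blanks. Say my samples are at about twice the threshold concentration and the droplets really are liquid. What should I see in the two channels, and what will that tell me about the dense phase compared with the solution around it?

DIC responds to gradients in optical path, so it shows anything whose refractive index differs from its surroundings, while fluorescence reports where the rhodamine is. Without condensation, you would see a featureless DIC field and an even glow. Bubbles or protein-poor droplets would show in DIC but look dark in fluorescence.

One thing to consider is that PEG might enter the droplets and contribute to their DIC contrast. To overturn your reading, though, it would have to form a phase that was no richer in protein than the solution. That is unlikely, because 10% PEG in only 20 mM phosphate is far from separating on its own, as your blanks should confirm, and PEG tends to be excluded from globular proteins. Some PEG inside would still leave the droplets protein-rich.

The label could also distort the brightness. A dense phase of roughly 200 to 400 mg/mL would hold about 1 to 2 mM dye at your labelling ratio, enough for some self-quenching, and labelled molecules may partition a little differently. These effects can shift the intensity ratio, but are unlikely to create or erase a many-fold enrichment, provided the free dye has been removed.

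You should therefore see smooth, round droplets in DIC, roughly microns across, coinciding with bright, filled discs in fluorescence, and none in the blanks. They should fuse and round up, and may settle on or wet the glass. The background will be dimmer but still fluorescent, since at twice the threshold roughly half the protein remains dissolved. Together, the channels show a dense phase with a different refractive index and a much higher protein concentration than the surrounding solution. Treat the intensity ratio as an approximate measure of that enrichment, which leaves the PEG content open. Go ahead and book the microscope.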